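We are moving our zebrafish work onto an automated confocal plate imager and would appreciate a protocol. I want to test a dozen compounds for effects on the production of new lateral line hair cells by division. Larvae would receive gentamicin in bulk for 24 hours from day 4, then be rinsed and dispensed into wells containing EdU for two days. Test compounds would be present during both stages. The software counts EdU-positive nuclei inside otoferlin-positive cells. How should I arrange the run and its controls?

The most important change is to put EdU in the gentamicin bath and leave it out of the recovery wells. Proliferation is greatest roughly 12 to 21 hours after acute damage, so many precursors will probably have replicated their DNA before you dispense the fish. Their hair cells would be unlabeled, while undamaged fish would collect label through growth. Your controls could overlap, leaving no response for a compound to reduce.

1. Pilot the timing without compounds. Give damaged and undamaged larvae EdU during exposure, after washout or across both. The evidence against late labeling is slim and does not show that division ends at washout, so check it in your format.
2. For the screen, default to 200 µM gentamicin with 500 µM EdU for 24 hours, plus compound or vehicle. Prepare matching groups without gentamicin.
3. Rinse well and fix some larvae from every group. Their counts will reveal compounds that simply protect hair cells from damage.
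4. Let the others recover for 48 hours without gentamicin or EdU, continuing only the compound or vehicle.
5. Fix and stain for EdU, otoferlin and nuclei. Collect full stacks of the same neuromasts, check some automated counts by eye, and average double-positive cells per larva. Expect a few per neuromast even without damage.
6. Calculate regrowth as final hair cell number minus the group's mean at washout. Record starting numbers too, since neuromasts tend to return to their original size.
7. Rank compounds only if damaged vehicle controls clearly exceed undamaged ones in labeling. If they regrow without extra label, revisit the EdU window.
8. Retest hits with one-day and two-day chases and a cleaved caspase-3 stain. A deficit that widens with time may mean that the compound kills new cells.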